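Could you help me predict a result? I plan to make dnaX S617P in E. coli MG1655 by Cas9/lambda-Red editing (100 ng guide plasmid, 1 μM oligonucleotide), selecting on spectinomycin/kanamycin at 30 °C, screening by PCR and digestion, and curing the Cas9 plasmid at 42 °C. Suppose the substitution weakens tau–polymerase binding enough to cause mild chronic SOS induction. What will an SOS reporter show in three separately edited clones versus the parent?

You would expect all three edited clones to give a modestly higher reporter signal than the parent, without any DNA-damaging treatment. Weaker tau–polymerase binding would interrupt replication more often, exposing single-stranded DNA on which RecA assembles and promotes LexA cleavage.

An unintended mutation could change that, either by inducing SOS itself or by suppressing the defect during editing and curing. To mislead you, though, it would have to affect all three separately edited clones in the same way. Spontaneous mutations arise at roughly one per thousand genomes per generation, and even allowing for some increase during recombineering, few would touch SOS. Off-target Cas9 cuts are rare in a genome this small and usually kill the cell. Suppressors take over quickly when a strain is very sick, but mild SOS induction gives them little advantage over a few rounds of growth, including the brief passage at 42 °C. A stray event would most likely appear as one clone disagreeing with the other two.

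The straightforward prediction holds. In exponential cultures grown at the same temperature, expect a similar, modest rise in signal per cell in all three clones, well below that of a fully induced culture. If you measure single cells, you will probably see many near the parental level and an enlarged bright tail, since fork problems strike individual cells intermittently. That agreement among clones would be good evidence that S617P is responsible.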